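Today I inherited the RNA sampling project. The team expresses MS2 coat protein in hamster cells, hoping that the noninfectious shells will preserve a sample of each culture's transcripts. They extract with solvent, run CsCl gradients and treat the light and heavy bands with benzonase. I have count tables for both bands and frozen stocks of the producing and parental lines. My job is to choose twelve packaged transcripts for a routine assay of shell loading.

I could take the twelve highest counts, but would those RNAs turn up without shells? Cellular complexes can come through solvent and CsCl and may protect their RNA. I might build a loading assay that gives a healthy signal from cells making no coat protein, especially in the light band.

So I need capsid-free material first. I will run three independent preparations of each line with equal cell numbers. With the tubes aligned, I will pull parental fractions at both band heights, even from clear liquid. Each density has its own background, which a buffer blank or whole-cell RNA would miss. Everything gets the same dialysis, digestion, extraction and sequencing. I must write down yields, as autoscaling makes almost nothing look impressive.

In edgeR, each band goes against its own parental fraction. I will start by keeping transcripts with counts per million (CPM) above 1 in at least two samples, mean particle log2 CPM above 0.5, a particle-to-parental ratio of at least eight and Benjamini–Hochberg adjusted p below 0.01. Hits between parental replicates would mean tightening those cutoffs.

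Abundant coat mRNA could depress every host CPM, so I will check candidates and rRNA by RT-qPCR on equal fraction volumes. Sequencing total RNA from both lines will show whether candidates are merely abundant or induced.

I also need electron micrographs of shell and parental fractions to look for cellular complexes, with at least 100 particles per prep scored full, empty or indeterminate. If rebanding sharply cuts light-band RNA per unit of coat protein, I will suspect carryover. Finally, I will disrupt both fractions and add nuclease to see whether the candidates lose protection.

The panel will come from whatever passes, even if that is fewer than twelve. Unenriched transcripts might still be captured nonselectively, but I cannot distinguish them from background. Little is known about that background in these cells, so I will remeasure it if our purification changes.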